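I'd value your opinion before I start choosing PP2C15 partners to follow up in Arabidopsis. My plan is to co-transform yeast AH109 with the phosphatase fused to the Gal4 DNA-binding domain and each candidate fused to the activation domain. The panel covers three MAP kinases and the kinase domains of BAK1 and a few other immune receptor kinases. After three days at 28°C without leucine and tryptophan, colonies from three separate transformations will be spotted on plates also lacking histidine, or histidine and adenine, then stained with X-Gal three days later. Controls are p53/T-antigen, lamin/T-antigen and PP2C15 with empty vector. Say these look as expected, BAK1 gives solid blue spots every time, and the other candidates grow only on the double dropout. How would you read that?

If BAK1 later proved a false lead, the step these controls could not see would be the prey acting without PP2C15. The empty-vector control tests only the bait, and the p53 and lamin pairs contain no BAK1. To activate the reporters alone, however, the BAK1 fusion would have to reach their promoters, either by binding DNA or by sticking to Gal4's DNA-binding domain. Merely carrying an activating sequence adds little, since every prey already has one. A receptor kinase domain has no expected DNA-binding activity, and it would have to drive the reporters strongly in all three transformations. That is unlikely, and pairing BAK1 with the empty bait vector or lamin would cheaply check it.

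The negatives are less secure. A fusion may be poorly expressed or folded, and a phosphatase may bind only briefly or require a phosphorylated partner. Any of these could plausibly hide an interaction, but none weakens the positive.

The reasonable reading is that PP2C15 interacts with the BAK1 kinase domain in yeast, with no detectable interaction for the other candidates. BAK1 is the partner to follow up, by co-immunoprecipitation in Arabidopsis and then a dephosphorylation assay, since binding alone does not make it a substrate.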